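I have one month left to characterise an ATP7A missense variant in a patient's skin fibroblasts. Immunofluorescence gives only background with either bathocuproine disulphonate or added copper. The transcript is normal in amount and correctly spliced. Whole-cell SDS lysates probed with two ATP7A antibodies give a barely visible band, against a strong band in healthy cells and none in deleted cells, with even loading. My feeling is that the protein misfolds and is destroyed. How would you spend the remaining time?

Instability is the right working hypothesis, so spend the month testing it. An unstained line with normal RNA can contain plenty of ATP7A that has simply failed to gather in the trans-Golgi network. Such a line, however, gives a normal band from whole-cell lysate, which contains the protein wherever it was located. Your band is faint with both antibodies, so the protein really is scarce, and your RNA results exclude low transcript and mis-splicing as explanations.

1. Split patient and healthy fibroblasts into matched flasks. Keep one set at 37 °C and move the other to 30 °C for the same period, harvesting at similar densities. Cooling can allow a marginally stable protein to fold and survive.

2. Prepare all lysates identically and run equal amounts on one blot, including the deleted line. This keeps differences in transfer and exposure from masquerading as rescue.

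3. Divide each unsaturated ATP7A signal by the total protein signal in its lane. Express the patient value as a fraction of the healthy value at each temperature, and repeat with independent cultures. More variant protein at 30 °C supports a folding defect. No increase leaves the question open, because cooling does not rescue every unstable protein.

4. If time allows, express the variant cDNA in yeast lacking the copper pump Ccc2, alongside wild-type cDNA and empty vector. Confirm expression, then compare growth under iron limitation. Growth indicates that the variant can pump copper in yeast, although it does not show that the patient's cells contain enough active protein.

5. Report reduced ATP7A protein despite normal transcript, with instability as the likely cause. Add that a folding defect is supported if cooling restores the band. These results alone cannot establish the patient's prognosis or response to copper treatment.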